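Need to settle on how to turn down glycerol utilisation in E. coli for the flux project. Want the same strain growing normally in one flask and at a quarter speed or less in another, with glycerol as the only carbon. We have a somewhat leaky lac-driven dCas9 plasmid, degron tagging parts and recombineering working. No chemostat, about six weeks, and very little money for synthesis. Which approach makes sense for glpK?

I'd use recombineering to put chromosomal glpK under a tight, titratable promoter such as tetR/Ptet, amplified from something you have or can borrow. Inducer then restores growth, and you avoid leaky dCas9 slowing your normal flask.

1. In weeks one and two, insert the cassette between glpF and glpK with an upstream terminator, preserving glpF, and sequence the junctions. Downstream glpX will also be affected, but Fbp normally covers its function.
2. In week three, test 0 to 100 ng/mL anhydrotetracycline in M9 with 0.4% glycerol, using twofold steps at the low end and the parent as reference. If uninduced growth is too fast, weaken the ribosome binding site or add a degron.
3. Use the remaining weeks to confirm two doses in flasks. Preculture at each dose for at least five doublings so GlpK reaches steady state, allowing about two days for the slow culture.

Protect the inducer from light, and use the lowest dose that restores normal growth, since excessive glycerol flux can produce toxic methylglyoxal.

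Meanwhile, clone two or three glpK guides, which costs only oligos. Try IPTG both at inoculation and in early exponential growth on glycerol. The later addition can slow growth more, possibly because induction during lag favours weakly repressed cells, though that's uncertain for glpK. Leave more than three doublings for existing GlpK to dilute, and judge the rate after that. If one guide matches the control uninduced and reaches quarter speed with IPTG, use it, and try mismatched spacers if leak is the only obstacle. I'd choose a degron alone only if your parts allow inducible degradation.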